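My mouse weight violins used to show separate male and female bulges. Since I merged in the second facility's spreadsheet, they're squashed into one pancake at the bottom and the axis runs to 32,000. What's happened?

The second facility almost certainly recorded weights in milligrams, while yours are in grams. A value of 32,000 mg is an ordinary 32 g mouse, and on an axis that long all your original animals collapse into a line near zero.

To confirm it, look at the minimum, median and maximum for each facility. If the second site's values all sit around 18,000 to 32,000, divide them by 1,000. You'd usually see those as another shape high on the plot, so if there's only a thin spike, perhaps just a few rows are affected. In that case, sort by weight and check everything above 100 against the original sheet for mixed units, a misread decimal comma (32,000 meaning 32.000 g) or an animal ID in the wrong column.

Make the correction in your import script, leaving the source files untouched, and add a check that flags adult weights outside roughly 10 to 70 g. Check that both sites code sex the same way too, since "M" and "male" will become separate groups.

Then replot, split by facility and sex. The male and female bulges should return, although differences in age, strain or diet between the sites could blur them when pooled.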